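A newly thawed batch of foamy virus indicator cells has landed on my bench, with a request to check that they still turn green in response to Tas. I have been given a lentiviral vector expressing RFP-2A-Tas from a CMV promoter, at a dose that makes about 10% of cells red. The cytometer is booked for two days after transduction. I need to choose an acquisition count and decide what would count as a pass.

The ordinary plan is to collect 10,000 cells and expect most of the red ones to be green. I would distrust that expectation if RFP were driven independently while Tas depended on the weak foamy virus internal promoter, because many red cells could then lack Tas. Here, CMV drives both proteins from one transcript, so red cells are making Tas. I will go ahead with 10,000 cells, giving about 1,000 red events, and pass the batch if most are green while untransduced cells stay dark.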